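A hasty reader, seeing bacteria grow with a mutant biotin-synthesis enzyme, would strike the mutated serine off the list of catalytic residues. Yet it may be the very residue that attacks the substrate. Cells need so little biotin that a badly damaged enzyme, if overproduced, can meet the demand.

Immunologists face a similar trap with TAPBPR, a chaperone for the peptide-displaying protein MHC-I. A mutant unable to bind folded MHC-I still restores its surface display when overexpressed in cells lacking a related chaperone, probably by helping newly made molecules. In each case, rescue comes from a protein less disabled than its description implies.

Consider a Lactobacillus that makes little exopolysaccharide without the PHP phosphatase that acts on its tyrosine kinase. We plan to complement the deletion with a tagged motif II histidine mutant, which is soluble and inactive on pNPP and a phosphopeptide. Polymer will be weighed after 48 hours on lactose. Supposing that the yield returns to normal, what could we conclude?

The mutant is classed as inactive in one setting and put to work in another. A partial defect can look complete in the first and vanish in the second. The polymer corresponds to bacterial growth, since it may need little activity, and the artificial substrates correspond to folded MHC-I, since they may test the wrong target. We could therefore credit a scaffold with work done by catalysis.

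Lowering expression helps with biotin, but here the test substrate must change. In at least one PHP enzyme, losing this predicted metal-binding histidine abolishes activity on artificial substrates while leaving endpoint dephosphorylation of the kinase about normal. Rescue would thus show only that the histidine is dispensable.

To go further, replace the catalytic arginine in motif III with alanine. Confirm that kinase incubated with it for two hours retains as much phosphotyrosine as kinase alone, under conditions where wild type works. Then complement, checking abundance and folding. Failure would suggest that catalysis is required, whereas rescue with the kinase still hyperphosphorylated would support a noncatalytic role.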